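Dear student,

A large change in one component becomes a small change once you add it to components that hold steady or oppose it.

Crawling nematodes show this well. Their bending consists of regular undulation plus turning, and one tends to grow as the other fades. A worm can therefore change its movement considerably while its total bending hardly shifts. The change appears when each motion is measured alone. Keep that in mind for your transporter project.

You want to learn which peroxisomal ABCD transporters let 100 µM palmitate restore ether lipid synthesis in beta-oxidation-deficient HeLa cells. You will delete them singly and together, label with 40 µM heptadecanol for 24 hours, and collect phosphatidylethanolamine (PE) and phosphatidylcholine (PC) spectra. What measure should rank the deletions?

Like bending, "ether lipid synthesis" covers separable things, and merging them would shrink any effect confined to one. Your two motions are PE and PC, although here one dilutes the other without opposing it. In the deficient cells, palmitate brings ether PE labeling nearly back to normal and leaves ether PC where it was. A total would compress the fold rescue, making a transporter's contribution easier to overlook, and PC alone would show no rescue to lose.

Rank the deletions by how much palmitate raises each line's own PE(O-39:7). Normalize to PE(14:0/14:0) and protein, and subtract the value without heptadecanol. Report PC(O-37:4) separately, and include wild type both with and without palmitate, because the supplement markedly lowers its ether PC labeling.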